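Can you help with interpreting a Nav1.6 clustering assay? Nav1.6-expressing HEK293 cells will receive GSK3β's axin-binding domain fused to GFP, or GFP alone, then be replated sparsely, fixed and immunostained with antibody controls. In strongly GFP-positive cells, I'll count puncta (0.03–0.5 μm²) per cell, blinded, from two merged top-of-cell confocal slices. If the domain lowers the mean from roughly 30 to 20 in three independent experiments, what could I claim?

I first wonder whether both groups offer the same amount of membrane to count. Larger or flatter cells could put more into two top slices, but explaining 30 versus 20 would take about a third less sampled area in the domain group. With the same cell line, replating and GFP selection, I have little reason to expect that much, and outlining the cells in the existing images would check it.

Next I ask whether detection errors cancel. Strong GFP expression is shared, so its burden and any bleed-through should be broadly similar, given identical imaging and thresholds. The size window is less neutral, since puncta can drop out by dimming or by merging beyond 0.5 μm². That would still be a change in the channel's staining pattern, and puncta intensities and sizes would show which occurred.

I would claim that the domain fusion reduces detectable Nav1.6 puncta at the top of strongly expressing HEK293 cells by about a third relative to GFP alone. That is consistent with reduced clustering at or near the membrane. I would leave open whether channels are dispersed, redistributed or less abundant, and whether the effect involves displacing endogenous GSK3β.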